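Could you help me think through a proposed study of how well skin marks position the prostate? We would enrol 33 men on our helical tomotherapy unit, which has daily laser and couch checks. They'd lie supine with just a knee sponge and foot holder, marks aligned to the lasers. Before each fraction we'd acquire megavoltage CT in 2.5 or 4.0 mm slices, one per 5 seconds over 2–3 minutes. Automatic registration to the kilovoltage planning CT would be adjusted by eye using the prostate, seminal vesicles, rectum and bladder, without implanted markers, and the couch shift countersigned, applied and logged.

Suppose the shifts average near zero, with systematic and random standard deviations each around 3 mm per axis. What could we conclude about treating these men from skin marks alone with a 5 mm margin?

I picture the prostate from the moment the man lies down. His pelvic muscles relax, his bladder slowly fills, and gas occasionally passes behind the gland. Could that movement spoil a slow scan? Supine, breathing moves the prostate by roughly a millimetre, less than a slice thickness, and passing gas would usually disturb only a few slices. I would expect an occasional awkward match, with most images quite usable.

The gland then waits through registration and countersigning, perhaps drifting a millimetre or two. But it was imaged at about the time it would have been treated from skin marks alone, so the scan captures the state I care about. Further motion during delivery would only increase the margin needed.

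I also wonder how much scatter comes from matching low-contrast megavoltage images without markers. The usual margin recipe, 2.5 times the systematic deviation plus 0.7 times the random deviation, gives 7.5 plus 2.1, or 9.6 mm. Even subtracting a generous 2 mm of matching error in quadrature from both components leaves about 7 mm. For 5 mm to suffice, nearly three-quarters of the variance would have to be measurement error, which seems unlikely.

I would conclude that skin marks are unbiased on average but too imprecise for a 5 mm margin in this setup, leaving an appreciable fraction of men at risk of underdosing at the target's edge. About 10 mm is needed to give 90% of patients a minimum target dose of 95%, before allowing for contouring error and motion during treatment. Keeping near 5 mm calls for daily image guidance.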